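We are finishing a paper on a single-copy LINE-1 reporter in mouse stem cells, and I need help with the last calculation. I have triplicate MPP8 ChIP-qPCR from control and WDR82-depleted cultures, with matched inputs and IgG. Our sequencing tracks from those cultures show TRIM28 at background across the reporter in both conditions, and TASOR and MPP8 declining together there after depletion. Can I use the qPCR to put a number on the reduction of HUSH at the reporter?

Yes, the ordinary calculation is appropriate. MPP8 becomes misleading where it also binds independently of HUSH, chiefly at TRIM28-occupied LTR elements. At such sites it can increase as the complex is lost, and you need TASOR in each condition with the results separated by TRIM28 occupancy. Your reporter has no TRIM28 before or after depletion, and TASOR declines along with MPP8, so MPP8 is a reasonable stand-in for HUSH here.

First adjust each input Ct by subtracting log2 of its dilution factor, which is 6.64 cycles for a 1% input. Assuming your primers amplify with close to 100% efficiency, percent input is 100 × 2^(adjusted input Ct − IP Ct). Confirm that the control samples are well above IgG.

Next calculate log2(depleted/control) for each biological replicate, and show the three values with their mean and confidence interval. Report the result as reduced HUSH occupancy at the reporter, measured by MPP8 ChIP-qPCR, and display the existing tracks beside it. You need no further immunoprecipitations for this claim.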